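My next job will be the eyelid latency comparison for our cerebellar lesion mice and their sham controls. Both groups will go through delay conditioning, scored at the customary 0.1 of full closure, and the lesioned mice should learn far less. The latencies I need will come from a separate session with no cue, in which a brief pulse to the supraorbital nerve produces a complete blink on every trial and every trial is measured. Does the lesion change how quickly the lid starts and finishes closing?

A threshold for conditioned responses decides which movements get a latency, and at 0.1 it seems to let some random flickers through, though that rests on anecdote. If I were timing cue-evoked responses in these unequal learners, such flickers might make the lesioned mice look badly timed. I would then want to examine amplitude alongside latency and count detections in stimulus-free recording.

But what selects my data here? The nerve pulse does. Every pulse gives a complete reflex blink, and every trial gets measured. The 0.1 rule belongs to the conditioning sessions and never touches these numbers, so poor learning has no way of filling one group's sample with small stray movements.

That leaves an ordinary latency comparison. I'll align the traces to the pulse, mark onset and full closure by the same rules in both groups, and stay blind to surgery while checking the marks. Then I'll average within each mouse, compare lesioned with sham animals, and report the unadjusted differences in reflex latency with confidence intervals.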